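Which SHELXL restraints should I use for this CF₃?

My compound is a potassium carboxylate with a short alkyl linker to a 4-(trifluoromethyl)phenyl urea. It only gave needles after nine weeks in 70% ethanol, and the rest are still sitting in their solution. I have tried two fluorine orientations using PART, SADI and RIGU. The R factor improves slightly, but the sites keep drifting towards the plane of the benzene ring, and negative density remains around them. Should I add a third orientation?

Hold off, because those atoms might be oxygen. An aryl CF₃ para to NH can hydrolyse to a carboxylic acid when a basic salt spends weeks in aqueous ethanol. Your model would then be ten electrons too heavy, and a third orientation would just spread the error around.

Two checks matter most.

**Get masses.** Keep the solution and spare needles, and find some starting solid. Run high-resolution ESI in negative mode on all three, with the needles washed and dissolved separately. The converted anion is lighter by 23.998 Da. Finding it in the liquor alone does not establish what crystallised. Loss of the ¹⁹F NMR resonance at about −60 ppm is useful backup.

**Make an omit map.** Strip out every fluorine site and its restraints, refine, and measure the Q peaks. Real CF₃ leaves a doughnut of density or three peaks about 1.33 Å from carbon, with angles near 106°. Carboxyl leaves a pair at about 123° around a planar carbon, typically almost coplanar with the arene. That would explain your drift. The C–C distance will be around 1.49 Å regardless.

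If you get the pair, assign both as O and let them refine freely. An acid settles near 1.21/1.31 Å and a carboxylate near 1.25/1.25 Å. Combine that with difference peaks and 2.5–2.7 Å O···O contacts to assign any proton. Then recount potassium and fix SFAC and UNIT, since acid from hydrolysis can alter the protonation state.

If fluorine is confirmed, return to your restrained two-part model. Do not mix CF₃ and COOH unless the needles contain both. Whichever you use, require a flat map, believable displacement parameters, charge balance and agreement with the spectrum.

This reaction is thinly documented, related sulfonates can stay intact, and most untidy CF₃ groups really are disordered. Should yours have reacted, publish it under its new identity and recheck any aged solutions of its relatives. For the intended structure, try fresh material, dry solvent and faster growth.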